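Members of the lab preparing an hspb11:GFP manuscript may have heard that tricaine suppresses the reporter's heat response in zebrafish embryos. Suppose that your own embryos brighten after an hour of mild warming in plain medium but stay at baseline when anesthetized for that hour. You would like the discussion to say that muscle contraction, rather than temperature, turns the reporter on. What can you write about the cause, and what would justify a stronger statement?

You can state the block firmly, but should describe muscle activity as its probable explanation.

1. Confirm the effect with matched groups. At 48 hours post-fertilization, set up heated and unheated embryos, each with and without 643 μM buffered tricaine, at 20–30 per group. Heat at 37 °C for one hour, wash every group, and image identically 4–5 hours later. Compare heated with unheated within each drug condition, so that a shifted baseline cannot be mistaken for a changed response.
2. Report the observation directly. If induction appears only without the drug, write that tricaine during heating prevented detectable reporter induction. That statement holds regardless of mechanism.
3. Give the interpretation its own sentence. Suitable wording is, "Mild heat probably induces the reporter through increased muscle activity, which tricaine suppresses." You may add that the same concentration, present throughout exposure, blocks induction by chemicals that make muscle hyperactive. Both observations rely on one drug, however, so they cannot separate stillness from its other effects.
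4. Test a second kind of paralysis if the mechanism matters to the paper. Add a heated and unheated pair immobilized with, for example, alpha-bungarotoxin, and verify that they are still before heating. This removes movement by a different route and is the most informative addition you can make.
5. Let that outcome set the wording. If induction disappears, say that the result supports a requirement for muscle activity. If it persists, say that it points to another effect of tricaine, possibly on calcium signaling or metabolism.
6. Confine the claim to this reporter and protocol. Endogenous hspb11, other heat shock genes and hsp70 promoters need their own checks, as do other anesthetics, lower doses, stronger or longer heating, later readouts and older larvae.
7. Specify anesthetic timing in the methods, because readers who sedate by habit will get a false negative. Tell them to induce without tricaine and add it only for imaging.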